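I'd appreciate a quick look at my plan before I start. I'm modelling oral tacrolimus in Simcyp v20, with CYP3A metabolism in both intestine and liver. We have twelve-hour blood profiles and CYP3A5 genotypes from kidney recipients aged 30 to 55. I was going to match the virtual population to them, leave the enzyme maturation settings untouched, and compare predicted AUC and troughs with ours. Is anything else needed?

Your plan is fine. Maturation settings become a concern when a drug like this is scaled to children, because choosing Salem or Upreti for the liver also changes the default gut CYP3A4 curve. Your youngest patient is 30, so both organs are mature and there are no ontogeny combinations to test.

Use the adult population, match demographics, genotypes and doses, and calculate predicted/observed ratios for AUC and trough separately. Model performance varies from lab to lab, so confirm that both agree with your measurements before relying on the predictions.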